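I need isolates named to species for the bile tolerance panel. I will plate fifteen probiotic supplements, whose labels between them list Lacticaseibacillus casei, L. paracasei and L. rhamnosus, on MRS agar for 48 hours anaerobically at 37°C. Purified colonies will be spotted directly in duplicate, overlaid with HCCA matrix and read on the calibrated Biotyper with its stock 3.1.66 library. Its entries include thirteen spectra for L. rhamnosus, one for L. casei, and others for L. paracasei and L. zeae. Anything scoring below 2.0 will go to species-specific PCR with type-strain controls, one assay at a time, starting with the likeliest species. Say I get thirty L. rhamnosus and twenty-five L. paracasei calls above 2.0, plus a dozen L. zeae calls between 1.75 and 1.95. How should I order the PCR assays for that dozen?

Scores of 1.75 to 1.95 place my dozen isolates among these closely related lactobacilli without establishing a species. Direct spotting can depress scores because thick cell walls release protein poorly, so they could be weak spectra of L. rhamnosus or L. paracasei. Choosing among the candidates takes experimental data on how this library behaves, because the scores and reference counts do not reveal it. With direct spots from supplements on version 3.1.66, a weak L. zeae call has been found to be most often L. rhamnosus. That can happen while other L. rhamnosus isolates are named correctly, and despite its thirteen entries. L. casei looks attractive on paper, being nearest to L. zeae and poorly represented, but starting there would probably cost me a round of negatives. The reason for the miscall has not been established, and support for it is limited, so I will rename nothing on that expectation alone.

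My first assay will be for L. rhamnosus, with its type strain as the positive control and the other three species as negatives. Isolates that test negative despite having amplifiable DNA will go to L. casei and then L. paracasei. Anything still unnamed will go for housekeeping gene sequencing, which would also pick up a true L. zeae.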